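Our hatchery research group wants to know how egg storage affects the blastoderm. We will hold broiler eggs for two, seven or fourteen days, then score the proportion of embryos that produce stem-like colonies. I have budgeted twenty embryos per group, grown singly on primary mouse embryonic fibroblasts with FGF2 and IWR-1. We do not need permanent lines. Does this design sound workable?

Your assay needs a higher baseline. With those fibroblasts and that medium, even healthy controls may give only about two positive wells in twenty, leaving almost no room to detect storage damage.

Use mitomycin-inactivated STO cells as the feeder, which should let most fresh embryos form colonies. Add XAV-939 alongside IWR-1 and set FGF2 at 4 ng/mL. Performance in your broiler strain is uncertain, so verify the baseline with unstored eggs first. Then run every storage group on one frozen STO batch and report positive embryos divided by embryos seeded.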